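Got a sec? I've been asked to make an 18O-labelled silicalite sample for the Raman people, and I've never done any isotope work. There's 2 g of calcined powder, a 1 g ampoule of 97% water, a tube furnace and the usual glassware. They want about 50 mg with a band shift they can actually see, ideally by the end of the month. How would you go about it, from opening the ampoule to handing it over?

I'd exchange about 100 mg with labelled steam in the tube furnace, using half the water and saving the rest for a second go. Half a gram holds over seven times as much oxygen as that powder, so high enrichment is possible. The main thing is to keep ordinary water out.

Set up dry nitrogen or argon flowing through a tiny bubbler with a bypass, then a narrow quartz tube, a cold trap and an oil bubbler. Oven-dry the glassware, keep the lines short and skip quartz wool, which takes up label. Rehearse with ordinary water and spare powder to check flow and crystallinity, then dry the rig thoroughly.

Spread the powder thinly in a boat, ideally platinum, and dry it at 500 °C for two hours on bypass. Tap the water down in the ampoule, score and snap it, and transfer 0.5 mL to the bubbler with a dry syringe. Put the rest straight into a small, tightly sealed vial.

Heat to about 700 °C and pass 20 mL/min through the water at room temperature. That carries roughly 25 mg an hour, enough for an overnight run. Cool under dry gas and bottle immediately, keeping the trapped water for reuse. Don't wash the product or recalcine it in room air, as both can remove label.

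Ask the Raman people to run a few milligrams that week beside a control steamed with ordinary water. The strong band near 380 cm⁻¹ should move down by roughly 10 cm⁻¹ at half exchange and 20 at most. If the shift is small, repeat at 750 °C with the remaining water. If your powder contains much sodium or loses crystallinity in the rehearsal, try 500 to 550 °C for longer. Alternatively, borrow a small PTFE-lined autoclave and heat powder and water at 150 °C for several days, accepting more silanol defects.

If a shift of 5 cm⁻¹ or so would do, you could skip the rig. Stir 100 mg with 0.5 mL of the labelled water in a sealed vial for a week at room temperature, then dry at 80 °C. Although silicalite is hydrophobic, enough water enters to exchange perhaps a third of its oxygen. This varies with the batch and can add silanols, so check the Raman early enough to fall back on steam.

Check the final powder by XRD, then hand over 50 mg sealed, along with the control.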